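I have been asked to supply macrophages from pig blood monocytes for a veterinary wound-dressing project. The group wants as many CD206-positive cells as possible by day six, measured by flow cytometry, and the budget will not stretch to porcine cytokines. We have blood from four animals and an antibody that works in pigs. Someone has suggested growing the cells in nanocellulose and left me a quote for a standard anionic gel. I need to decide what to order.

My first question is which group makes that gel anionic. It is probably carboxylate, and charge alone does not predict induction. With human monocytes at similar stiffness and substitution, I would expect roughly four in five cells to be positive with phosphate, half that with carboxylate, and a quarter with sulfate. So I will order phosphorylated wood nanofibrils at 0.5%, carrying about 0.84 mmol/g of phosphate.

I need to keep that gel nearly undiluted. After autoclaving at 121°C for 15 minutes, I will mix one volume of 10× PBS into 19 of gel, then one volume of concentrated cells into 20 of gel. Each well of a 96-well plate gets 40–50 µL, medium to 200 µL, and another 100 µL on day three.

The evidence covers few human donors and one phosphorylated material, so pigs need a pilot. For each animal I will include unstimulated cells on plastic and measure day-six viability, positive fraction and intensity. I will also ask for enough M-CSF and IL-4 for a small positive control.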